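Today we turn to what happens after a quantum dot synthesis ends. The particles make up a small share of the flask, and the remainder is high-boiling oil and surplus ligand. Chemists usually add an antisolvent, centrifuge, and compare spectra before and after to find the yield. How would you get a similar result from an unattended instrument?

Most people propose keeping the antisolvent and swapping the centrifuge for a packed bed. Unfortunately, making a solid does not make it sticky. Ethanol produces agglomerates that fail to hold on by themselves. Expect worse capture, though the size of the penalty is unknown.

What you need is two liquids. Send the octadecene crude, accompanied by methanol, into a methanol-conditioned bed of nonporous glass beads bearing an octadecyl silane coating. The oil paints each bead with a thin layer containing the particles. You can check your own mixture in a vial: shake the ingredients under ultraviolet light and see whether the glow settles on the beads. A crude that dissolves entirely leaves no layer to work with.

Now clean that layer. Let VE be the volume that sweeps out 99.5% of a tracer dye. About 2 VE of methanol draws impurities away first. Ethanol then earns its place as the more powerful extractant, but allow it only about 0.5 VE, and less if fluorescence starts leaving. Hexane then carries off your product.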